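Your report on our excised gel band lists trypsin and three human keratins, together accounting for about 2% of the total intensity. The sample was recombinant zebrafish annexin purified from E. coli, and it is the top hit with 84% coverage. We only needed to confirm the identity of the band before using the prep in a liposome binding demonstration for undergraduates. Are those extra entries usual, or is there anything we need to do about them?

Those entries are entirely usual, and you don't need to do anything about them. With annexin as the top hit at 84% coverage, the identity of your band is confirmed.

Trypsin is the enzyme we add to cut the protein into peptides, and it always digests itself a little. The keratins come from skin, hair and dust, typically picked up while the gel is being stained, cut or processed. They appear in almost every gel band, and 2% of the total intensity is a low level. That figure describes the digested slice, so it doesn't mean your prep contains 2% contaminants. The missing 16% of the sequence is also normal, because some peptides are too short or too long to detect well.

You can go ahead with the demonstration without repurifying or resubmitting. Since identity doesn't establish activity, try the binding once before the class. Liposomes containing 20 to 30% phosphatidylserine with 1 to 2 mM calcium are a good starting point, in HEPES or Tris because phosphate precipitates calcium. A parallel tube with 5 mM EGTA makes a clear negative control, and if you are pelleting the liposomes, a tube with calcium but no liposomes shows that the protein isn't simply precipitating.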